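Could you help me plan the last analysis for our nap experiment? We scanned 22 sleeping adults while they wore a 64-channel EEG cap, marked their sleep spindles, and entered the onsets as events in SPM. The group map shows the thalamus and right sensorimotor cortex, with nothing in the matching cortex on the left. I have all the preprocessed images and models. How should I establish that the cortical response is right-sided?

First establish that the left side was tested. EEG equipment, probably its cables, can darken images locally. SPM keeps only voxels exceeding 80% of global mean intensity in every volume, and one sleeper's gap becomes the whole group's, whatever your statistical threshold.

Overlay the group and individual masks on the anatomy, and inspect each mean functional image for dark patches. If excluded cortex retains signal, lower the masking threshold, supply an explicit brain mask, and refit both levels. Confirm coverage and compare temporal signal-to-noise ratios before testing left against right directly.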